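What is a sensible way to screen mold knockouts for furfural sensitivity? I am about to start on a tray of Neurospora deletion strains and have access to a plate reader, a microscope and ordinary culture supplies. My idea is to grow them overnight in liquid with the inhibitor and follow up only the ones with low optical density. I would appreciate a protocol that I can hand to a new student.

Best answer: Nearly everyone reaches for the overnight reading first, but it can lose real hits. In N. crassa at 60 mM furfural, a knockout can perform around 40% worse than wild type on agar while showing no added lag or inhibition in static wells. Perhaps the wells mainly report early growth while colonies report sustained extension, or perhaps the defect takes the tougher stress of agar to emerge, with neither account the clear favorite. That dose does stall wild type much longer on agar, about 40 hours compared with five.

1. Put every strain, including wild type, through both agar and liquid. This matters most.
2. Use 0, 15, 30 and 60 mM furfural in each. Some differences are visible only at moderate doses, and others only at the top one.
3. On agar, mark colony edges for several days, noting the lag and measuring extension once growth resumes. Divide each strain's treated rate by its own untreated rate, then compare with the wild-type ratio. This allows for knockouts that are slow anyway.
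4. For liquid, one serviceable recipe is 200 µl of Vogel's medium with 1.5% sucrose and 2 × 10^6 conidia/ml, held at 34 °C without shaking. Read at 490 nm every 15 minutes for 20 hours, using blanks with matching furfural. Record both lag and final growth.
5. Under the microscope, count germinated conidia at four and six hours, with and without 30 mM furfural. Either growth assay can overlook a germination effect.
6. Keep the germination, lag and growth scores separate, and repeat anything that differs. A mutation can shift one while sparing the rest.
7. For each repeatable hit, the deletion is the likely culprit. Test that by restoring the gene and rerunning the assay that exposed the difference.

Tell your student to set a strain aside only when it looks normal on every measure in both formats.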